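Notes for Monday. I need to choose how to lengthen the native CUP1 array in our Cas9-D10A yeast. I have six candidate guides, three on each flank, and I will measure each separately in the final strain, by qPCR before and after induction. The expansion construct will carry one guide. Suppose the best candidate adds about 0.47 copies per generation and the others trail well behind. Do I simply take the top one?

Solo rankings can mislead me when both flanks are nicked together. Two strong CUP1 guides can give less than their sum, and a weaker partner can make a faster pair. But my construct carries one guide, so there is no partner to help or hinder it. My screen measures exactly what I will use, in the strain I will use it in. I will divide each guide's copies gained by the generations grown, check against a non-targeting control, and clone the guide with the highest rate.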